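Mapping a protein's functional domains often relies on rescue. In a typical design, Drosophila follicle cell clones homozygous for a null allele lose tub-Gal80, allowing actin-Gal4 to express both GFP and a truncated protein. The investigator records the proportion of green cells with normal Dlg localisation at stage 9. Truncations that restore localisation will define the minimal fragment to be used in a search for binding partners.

Establish genotype before choosing a fragment. From stage 6, non-mutant follicle cells can express GFP, probably because Gal4 exceeds Gal80's capacity. Their normal Dlg weakens the apparent defect, so an inactive fragment seems to rescue. Rescore every construct, and the null alone, before stage 6. Evidence for this threshold is limited, so check matched flies without FLP.

If stage 9 is essential, identify clones by loss of ubiquitin-driven nuclear RFP. Since damage can remove both nuclear marker and Dlg, dissect gently, fix before pipetting, and check twin spots and clone-free controls.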